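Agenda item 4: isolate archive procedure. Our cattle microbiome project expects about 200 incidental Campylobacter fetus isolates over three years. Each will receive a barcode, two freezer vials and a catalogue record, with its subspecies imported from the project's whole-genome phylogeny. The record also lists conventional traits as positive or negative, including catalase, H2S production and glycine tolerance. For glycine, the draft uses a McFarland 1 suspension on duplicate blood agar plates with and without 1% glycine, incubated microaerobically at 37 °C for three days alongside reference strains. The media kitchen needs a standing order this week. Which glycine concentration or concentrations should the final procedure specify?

The required concentration follows from what the catalogue entry is meant to say. Glycine tolerance conventionally means growth at 1%, with subspecies fetus typically positive and venerealis negative. Phenotype and genomic lineage do not always agree, which would matter if the plate assigned the subspecies. Here the phylogeny does that, so a discordant result misnames nothing.

The paired plates receive the same suspension, atmosphere and three days of incubation, leaving glycine as the intended and only systematic difference. A dead inoculum or failed gas supply would affect both, but would appear as failure on the plain plate and could not pass for sensitivity. Duplicates would share an error in medium preparation, but the accompanying reference strains provide the check on that, and on drift between batches over three years.

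Field isolates differ from references in that some may have a tolerance limit close to 1%, where inoculum density can tip the result. The fixed McFarland 1 suspension and duplicate plates limit that variation. Additional concentrations would locate such limits more precisely, but the record holds only positive or negative, and that entry would still be read from the 1% plate. A series would therefore multiply the media and handling for 200 isolates without changing their records.

Substituting a different single concentration would break comparability with the conventional trait. Nor does the simple test sacrifice future information, because two frozen vials keep every isolate available for any later quantitative study.

The final procedure should specify 1% glycine only, with the glycine-free control plates, duplicates and reference strains already drafted. Confidence that this meets the archive's purpose is high, and the standing order can go to the media kitchen this week.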